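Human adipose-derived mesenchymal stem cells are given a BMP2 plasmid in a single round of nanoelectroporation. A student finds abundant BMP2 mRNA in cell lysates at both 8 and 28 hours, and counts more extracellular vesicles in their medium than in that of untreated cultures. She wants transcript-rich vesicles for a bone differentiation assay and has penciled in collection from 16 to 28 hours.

1. Do her measurements support that window?

No, because neither measures cargo. Vesicle mRNA can crest with cellular mRNA around 8 hours, before release crests around 12, and then decline steeply despite continuing expression.

2. What should she measure instead?

She should replace the medium every 4 hours from 0 to 32 hours, measuring vesicle number, N, and vesicle transcript copies, M, in each collection.

3. How does she choose the window?

She starts at poration and stops when ΣM levels off while ΣM/ΣN falls. Hours 0–16 are a provisional choice for her own data to confirm.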